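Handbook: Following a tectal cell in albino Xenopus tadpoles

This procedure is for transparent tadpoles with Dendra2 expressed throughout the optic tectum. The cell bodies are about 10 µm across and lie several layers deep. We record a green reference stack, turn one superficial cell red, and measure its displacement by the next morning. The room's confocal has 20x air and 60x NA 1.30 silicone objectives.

Green cells lie directly above and below the target, where the cone of a 405 nm beam would convert them too. Use primed conversion, which needs blue and red light together and works on our unmodified confocal.

1. Choose the NA 1.30 lens, because lower apertures stretch the converted zone into adjacent layers.
2. Mount the target 20–50 µm from the coverslip. Expect a zone about 4–8 µm thick, widening with depth.
3. Measure 2–4 µW of 473 nm and 1–2 mW of 635 nm light at the sample. Keeping the ratio near 1:500 drives conversion while limiting bleaching by blue light.
4. Scan both beams simultaneously over a 4–5 µm circle inside the soma, because the primed state lasts only milliseconds. Use about 2 µs per pixel, since slower scans widen the zone.
5. Continue for several seconds to a minute, checking with 559 nm between bouts to avoid needless exposure.
6. Inspect side views of a z-stack and check cell health. The widths come from gels, so selectivity in tadpoles needs confirming.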